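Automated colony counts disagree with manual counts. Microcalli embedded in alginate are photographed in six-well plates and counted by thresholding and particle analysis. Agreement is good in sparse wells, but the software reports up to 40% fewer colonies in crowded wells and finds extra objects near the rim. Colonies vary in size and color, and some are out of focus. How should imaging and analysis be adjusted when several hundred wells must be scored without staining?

The undercount is most likely caused by touching colonies merging, and the extra objects by reflections and shadows at the meniscus. Improve the images first, then add a rim mask and watershed splitting. Overlaying detected outlines on a few crowded wells will confirm this: shared outlines indicate merging, whereas colonies without outlines indicate poor focus or thresholding.

1. Use diffuse transmitted light with fixed exposure and white balance. Keep the medium volume constant, and avoid condensation by imaging with a warm lid or without the lid in a hood.

2. Stop down to about f/8 for greater depth of field. If blur remains, merge three to five focal planes. Cast thinner, even alginate layers in future, since colonies lying above one another cannot be split reliably.

3. Apply the same circular mask to every well, excluding the rim artifacts. Report counts per area, and extrapolate to the whole well only if colonies are evenly distributed.

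4. Correct uneven lighting with a blank-well image or background subtraction, using a radius larger than the biggest colony. Choose the color channel that shows both pale and brown colonies, then blur by one or two pixels and threshold.

5. Split clumps with a distance-transform watershed, available in Fiji's MorphoLibJ. Set a minimum size matching your manual definition of a microcallus, and keep circularity limits loose so that irregular colonies survive.

6. Tune on about ten wells, then freeze the settings and validate on 20 to 30 others spanning all densities and treatments, counted blind. Plot percentage error against manual count, aiming for about 10% or less with no trend. Batch process the rest and save the overlays.

If crowded wells still fail, try ilastik when variable color is the obstacle, or Cellpose when touching colonies are. For the worst wells, count randomly chosen fields manually and plate more thinly next time. Covered area is a useful secondary measure, although it mixes colony number with growth.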